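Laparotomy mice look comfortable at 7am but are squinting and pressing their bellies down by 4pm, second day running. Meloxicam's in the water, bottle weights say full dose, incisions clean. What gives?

Most likely their pain relief is wearing off during the day. Mice do most of their drinking in the dark, so on a standard light cycle they are well dosed at 7am and then take very little. Meloxicam's half-life in mice is only 2 to 3 hours, so levels are low by 4pm. Daily bottle weights hide that timing, and also count drips as doses.

Treat this as breakthrough pain and get the vet to approve rescue analgesia today, typically buprenorphine at 0.05 to 0.1 mg/kg subcutaneously. Improvement within an hour supports pain as the cause, and weighing bottles at lights on and lights off will show the intake gap.

For the remaining days, ask the vet to replace the meloxicam water with buprenorphine every 4 to 8 hours or its extended-release form. Don't strengthen the water or add injections of meloxicam or another NSAID on top, because of the kidney and gut risk. Switching to meloxicam injections every 12 hours can also leave gaps, since 5 mg/kg probably covers only about six hours. Next time, extended-release buprenorphine at surgery covers the first two to three days, and carprofen holds steadier levels if you want an NSAID in the water. Keep the late afternoon check to confirm it works, since mornings will flatter any water regimen.

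If a mouse doesn't improve with rescue, starts looking bad in the morning too, keeps losing weight, or is cold, bloated or passing no feces, it needs the vet urgently to check for ileus, peritonitis, a failed muscle closure or gut injury, which a few days of high-dose meloxicam water can itself cause.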